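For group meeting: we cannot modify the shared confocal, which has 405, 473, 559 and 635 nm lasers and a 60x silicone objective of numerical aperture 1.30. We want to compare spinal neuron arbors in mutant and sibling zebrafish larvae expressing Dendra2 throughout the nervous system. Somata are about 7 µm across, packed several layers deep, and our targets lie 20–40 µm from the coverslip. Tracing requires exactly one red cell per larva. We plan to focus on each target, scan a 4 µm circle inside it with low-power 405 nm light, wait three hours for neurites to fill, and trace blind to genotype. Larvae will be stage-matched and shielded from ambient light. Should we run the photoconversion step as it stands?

The plan depends on producing exactly one red cell. Stage matching, blinding and shielding address developmental differences, scoring bias and stray conversion. Three hours may limit filling of long axons, but that matters only once the label is confined to one neuron.

A 4 µm circle fits inside a 7 µm soma, and the silicone objective should focus well at 20–40 µm. However, the 405 nm beam also passes through the cells above and below the target, all of which express Dendra2. Conversion needs only one photon, and the pinhole restricts detection, not illumination. The high numerical aperture spreads the light quickly, but about the same total power crosses each plane. A soma directly above or below subtends roughly 30 degrees from its axis, within a cone of nearly 70, so it could intercept a fifth of the beam, or more if the pupil is underfilled.

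Low power does not improve that proportion. Moreover, converting enough protein to fill thin neurites pushes the target towards saturation while its neighbours keep accumulating red signal. Their processes could then be confused with the target's faint branches, and any difference in cell packing between genotypes could bias the comparison despite blinding.

The other lasers do more than image. Blue light can convert Dendra2 weakly by itself, so searching at 473 nm needs to be gentle. It also drives Dendra2 into a short-lived primed state, from which red or near-infrared light completes conversion. Simultaneous 473 and 635 nm illumination therefore offers a route that needs no hardware changes. Because it depends on both intensities, conversion should fall off more steeply away from the focus. This remains an expectation for this instrument, since 635 nm is less efficient than near-infrared light, the beams share a path, and saturating the primed state would erode confinement.

I would not run the 405 nm step as it stands. Replace it with simultaneous low-power 473 nm and stronger 635 nm scanning inside the soma. First establish the dose in a few spare larvae, requiring traceable neurites at three hours without red neighbours. Then take a 559 nm z-stack through and around every converted target, and trace only larvae with a single red soma.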